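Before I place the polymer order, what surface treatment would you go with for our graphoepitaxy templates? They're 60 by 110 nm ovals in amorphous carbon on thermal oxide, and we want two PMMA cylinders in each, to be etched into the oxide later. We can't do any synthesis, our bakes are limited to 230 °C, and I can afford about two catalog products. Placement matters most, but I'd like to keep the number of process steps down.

I'd use a single hydroxyl-terminated PS-r-PMMA random brush at about 70% styrene, and plan on an oxygen breakthrough etch. This brush can leave carbon PS-wetting while oxide stays PMMA-wetting. The floor then takes its own PMMA layer, with PS above it, so the cylinders end on plugs tens of nanometers thick. Your carbon and oxide may differ, so make the second product a lamellar PS-b-PMMA to test them.

1. Clean with a few seconds of gentle oxygen plasma, checking that the ovals don't widen.
2. Spin 1 wt% brush in PGMEA at 2000 rpm.
3. Bake at 220 °C for 10 minutes under nitrogen, then rinse thoroughly in PGMEA.
4. Coat the block copolymer to just below the rim and anneal at 220 °C for 10 to 20 minutes. A period around 35 to 40 nm is a sensible start.

Water contact angles on blanket carbon and oxide will show where the brush grafted. For wetting, anneal the lamellar polymer on them at 1.25 periods thick: islands mean PS-wetting and holes mean PMMA-wetting, with bare oxide as your PMMA reference.

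Run the brush alongside an untreated chip, compare placement, and cleave before and after a trial etch. Plugs can still transfer well if you clear them with directional oxygen and enough mask survives. If placement wanders, try a shorter graft or, later, a 60% brush.

Bare templates are simplest and may place well, but can also leave PS beneath the cylinders. PS-wetting walls suit tighter templates and may mean resizing your ovals. Adding a separate neutral floor should reduce the plug, but adds steps.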